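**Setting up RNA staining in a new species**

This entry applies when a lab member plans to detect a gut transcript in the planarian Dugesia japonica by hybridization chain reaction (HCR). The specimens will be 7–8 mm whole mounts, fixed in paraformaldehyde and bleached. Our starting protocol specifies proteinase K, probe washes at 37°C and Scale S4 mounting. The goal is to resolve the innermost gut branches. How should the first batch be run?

1. Mount in 80% glycerol. Scale S4 abolishes HCR signal in small, bleached Schmidtea mediterranea, and the same effect in Dugesia would look like probe failure.
2. Give half of one bleached batch proteinase K, and half the depigmentation solution DEEP-Clear S1 for 30 minutes at 37°C. S1 makes deep labeling brighter and more even in those Schmidtea, but larger Dugesia need their own comparison.
3. Divide each half between 23°C and 37°C probe washes. The cooler wash roughly triples signal in small Schmidtea, so warm washing could be wasting yours.
4. Include no-probe controls to reveal autofluorescence, and measure background in probed tissue known to lack the transcript.
5. Image individual deep planes without changing settings, because projections can disguise a dark center.

*Why do these things matter, and do we need to know?*

S1 might extract lipids and loosen tissue, or partly just improve transparency. The temperature and mountant effects have no established explanation. Your choice rests on the images, whatever the cause. Adopt every change that improves signal over background without harming the specimen, and otherwise retain the original pretreatment or wash.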